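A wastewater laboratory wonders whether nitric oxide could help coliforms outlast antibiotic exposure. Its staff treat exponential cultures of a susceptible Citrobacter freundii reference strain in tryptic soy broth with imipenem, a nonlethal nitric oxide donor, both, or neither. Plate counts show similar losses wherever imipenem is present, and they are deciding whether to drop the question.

Tryptic soy broth offers a flexible organism several energy sources. If killing requires proton motive force, and nitric oxide blocks mainly its oxygen-dependent supply, other routes can keep cells killable. Fewer routes should then reveal protection. This is extrapolated from E. coli and Salmonella, so test it by growing and treating cells in minimal 0.4% glucose medium at unchanged doses. In both media, include nonlethal CCCP (about 50 µM) as an uncoupling positive control, and measure depolarization with DiSC3(5). Stronger depolarization and a higher combined-to-drug-only survival ratio in glucose indicate medium-dependent tolerance.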